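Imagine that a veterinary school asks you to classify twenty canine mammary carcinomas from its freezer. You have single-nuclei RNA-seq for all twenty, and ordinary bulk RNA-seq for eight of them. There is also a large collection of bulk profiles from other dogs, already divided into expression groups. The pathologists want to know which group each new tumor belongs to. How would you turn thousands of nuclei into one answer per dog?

The usual move is to add up every nucleus and treat the total as bulk, which assumes that the normal nuclei won't distort the answer. In some tumor types they occasionally draw that total away from the same tumor's bulk profile, while a total of neoplastic nuclei alone matches it. Notice that this happens even though the bulk tissue contains normal cells too.

Laboratories report different outcomes, and the benefit hasn't been established in dogs, so you test it. Pick out the cancer nuclei using markers, and confirm them with copy number inferred from expression. For each dog, add counts gene by gene twice, once with every nucleus and once with only the cancer nuclei. Normalize both sets to the reference, correct each for platform, and classify them identically.

Now use your eight paired tumors. Which version more often gets the same group as the bulk sample, and which correlates with it more closely? If there's nothing between them, take either. If one wins, use it for all twenty dogs.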